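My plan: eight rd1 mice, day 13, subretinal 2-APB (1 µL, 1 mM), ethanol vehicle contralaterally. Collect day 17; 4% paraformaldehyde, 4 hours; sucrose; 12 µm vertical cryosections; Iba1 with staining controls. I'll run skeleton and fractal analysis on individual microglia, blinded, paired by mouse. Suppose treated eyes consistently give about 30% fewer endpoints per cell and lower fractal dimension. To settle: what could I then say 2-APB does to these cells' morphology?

I could say that, compared with vehicle, 2-APB leaves the Iba1-positive cells of the day 17 rd1 retina less ramified, with fewer process tips and a simpler branching pattern.

Endpoints and fractal dimension describe related aspects of branching, and both move in the same direction. The difference is consistent across animals and measured blind, and each mouse supplies its own control for the injection and the stage of degeneration.

Could the thin sections have produced it? A microglial arbor spans several tens of micrometres, so a 12 µm slice holds only part of each cell, and each section contains few cells. However, both eyes are cut at the same thickness and in the same plane. Truncation lowers the counts on both sides and, if anything, tends to shrink a difference, because the larger arbors lose more. Sparse sampling adds scatter, which would not favour the same side in mouse after mouse. To create this result, the cutting would have to catch treated cells differently throughout, and nothing here suggests that it does when matching regions and layers are compared.

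I'll average the cells within each eye, test the eight pairs, and report about 30% fewer endpoints per sectioned cell, with its confidence interval. The shift is towards a more amoeboid shape, which often accompanies activation, although the claim these measurements support is about form: 2-APB reduces microglial branching complexity.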